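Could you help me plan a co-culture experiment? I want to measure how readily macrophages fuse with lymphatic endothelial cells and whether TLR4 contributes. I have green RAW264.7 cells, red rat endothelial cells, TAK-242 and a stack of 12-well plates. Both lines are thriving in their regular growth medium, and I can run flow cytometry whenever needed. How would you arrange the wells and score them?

Your most important decision is to remove serum once the cells attach. Regular growth medium leaves so little fusion that an inhibitor would have almost nothing to reduce.

Put 20,000 macrophages and 50,000 endothelial cells into each well in 1 mL of DMEM with 5% FBS, adjusting until they touch. The following morning, rinse three times with calcium- and magnesium-free DPBS. Switch to low-glucose DMEM with 1% BSA, using a low-endotoxin, fatty-acid-free grade, and leave out serum and endothelial supplements through day five.

Run three arms: serum-free with vehicle, serum-free with 10 µM TAK-242, and a negative control in 10% FBS. Expect the inhibitor to remove around three quarters of the serum-free signal. Score live single cells as 100 × double-positives / all red cells.

Also starve each line separately to follow viability, and combine those monocultures at harvest to establish background. Since phagocytosis produces double-positives too, use microscopy to confirm shared cytoplasmic labels and multiple intact nuclei. Interpret your result as fusion capacity under stress, which does not tell you the rate in tissue.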